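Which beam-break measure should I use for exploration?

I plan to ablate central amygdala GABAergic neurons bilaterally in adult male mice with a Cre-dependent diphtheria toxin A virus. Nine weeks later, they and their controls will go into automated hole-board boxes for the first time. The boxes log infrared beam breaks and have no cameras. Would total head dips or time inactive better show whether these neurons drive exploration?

Best answer: Low counts arise whenever a mouse stops moving, including during or after a seizure. Your ablation makes essentially all males epileptic by two months, probably by disinhibiting the posterior basolateral amygdala, and unfamiliar places bring out the seizures. Neither measure distinguishes that from lost curiosity. Film both groups through a transfer to a fresh cage, score seizures blind on the modified Racine scale, and review unexplained deaths. Given seizure signs or unexplained stillness, try synchronized video and EEG in the hole-board itself. Add cameras before choosing a measure.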